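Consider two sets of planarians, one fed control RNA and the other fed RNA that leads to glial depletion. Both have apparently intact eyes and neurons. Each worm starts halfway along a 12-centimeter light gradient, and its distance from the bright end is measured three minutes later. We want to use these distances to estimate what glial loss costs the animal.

Assay both sets before and immediately after 20 minutes of shaking at 50 to 100 rpm under direct light. To see why, let rested controls average C and rested knockdowns C − r, where r is small. Stimulation and retesting shift both by h, while knockdowns lose an additional distance d. The later means are C + h and C − r + h − d. Thus, knockdown change minus control change equals (h − d) − h = −d. Rested measurements contain no d, so no sample size can recover it. Impaired neurotransmitter clearance might explain d, but that remains untested.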